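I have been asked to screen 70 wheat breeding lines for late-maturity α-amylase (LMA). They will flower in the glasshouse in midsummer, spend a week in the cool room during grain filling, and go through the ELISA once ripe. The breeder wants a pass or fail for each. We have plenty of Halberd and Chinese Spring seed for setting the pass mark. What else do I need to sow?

I need more controls. Summer shocks can induce more LMA than winter ones, reshuffle rankings and turn Halberd, Chinese Spring and Maringa positive despite their resistant 7B alleles. My pass mark would rise with them and could admit susceptible lines. Labs' results differ, so I'll check every run, shocking half the tillers of my standards, Hartog, Janz and a susceptible semi-dwarf. If the standards climb above their unshocked readings, I'll drop them and try a mark based on shocked Hartog and Janz, provided both stay low and the susceptible reads high.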